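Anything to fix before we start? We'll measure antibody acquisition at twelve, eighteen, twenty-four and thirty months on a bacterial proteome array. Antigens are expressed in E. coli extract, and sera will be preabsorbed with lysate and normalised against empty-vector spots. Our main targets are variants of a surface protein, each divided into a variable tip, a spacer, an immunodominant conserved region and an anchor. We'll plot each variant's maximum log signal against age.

Best answer: Binding to the expression extract is the standard complaint, and your preabsorption and control spots already address it.

What remains is that unequal parts compete to supply one number. If the strongest levels off first, it goes on supplying that number while the slower parts develop unseen.

Your conserved region could be high, possibly saturated, by twelve months. Because the variants share it, the entire family might appear to gain no antibodies, with the same fragment reassuringly first throughout.

Don't assume this happens, but build in the diagnostic. For each child and variant, take Pearson correlations over time for all six fragment pairs, then average across pairs and children. Bright variants that correlate no better than unreactive proteins need particular attention when you plot the fragments by age. If the conserved region is flat above changing neighbours, replace the maximum with the sum of all four log signals divided by four. Leave the conserved region in, since constant brightness may reflect your strongest real response.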